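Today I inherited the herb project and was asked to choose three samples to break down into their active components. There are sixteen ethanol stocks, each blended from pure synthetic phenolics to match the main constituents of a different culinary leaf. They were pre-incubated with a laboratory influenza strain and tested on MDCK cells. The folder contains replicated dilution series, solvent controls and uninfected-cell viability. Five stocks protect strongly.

Most people would begin by sorting on the lowest dose that protects well without toxicity. Is there any reason for me to do otherwise?

There would be if these were alcoholic extracts of real leaves. Those usually contain pheophorbide A from chlorophyll breakdown, and a trace can account for an entire hit against an enveloped virus, dark incubation included. I would then quantify it and look for protection above what the pure compound predicts. Labs disagree about how much it matters, so I would need to check that in our own assay.

But these stocks were assembled from pure synthetic compounds. No leaf tissue went into them, and the pigment has no way to be there. Measuring it would not change my choice.

I will sort as usual, then. I will verify the solvent controls, drop toxic doses, and choose the three blends that reproducibly give strong protection at the lowest concentrations. Since I have their recipes, I can next test each ingredient alone and each blend with one ingredient omitted.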